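In HEK293 cells, expressing the receptor GPR18 with the Flp-In targeted integration system gives antibiotic-resistant pools whose cells vary widely in receptor level, including cells with none detectable. This also happens with a more strongly expressed construct carrying a signal peptide. Assigning every cell the bulk average therefore overstates how many cells carry appreciable receptor and understates the amount on high expressers.

The cause is unknown, and the typical size of the spread isn't established. Flp-In does give uniform expression with some other receptors. For untested receptors, host cells or targeted integration systems, check the pool whenever per-cell values matter.

To check, stain the pool alongside untransfected parental cells, which set the detection threshold. Use chilled live cells and an extracellular tag for surface receptor, and permeabilised cells for total receptor, since GPR18 can be mostly intracellular. Plot per-cell intensity by flow cytometry or imaging, counting imaged cells by their nuclei so that negatives are included.

If there is one tight positive peak, the bulk average is appropriate. If all cells are near background, improve detection first. If the spread is broad or includes negatives, first try modelling with the measured distribution:

1. Calculate mean receptors per cell as M = 0.602 × Bmax × P, where Bmax is bulk binding capacity in fmol/mg protein and P is picograms of protein per cell in the same preparation. This needs a validated binding ligand, which isn't established for GPR18. Without one, set M to 1 and use relative units.

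2. Subtract background, setting values below zero to zero, then resample the intensities, scaled to average M. Use surface or total staining to match what your assay reaches.

For experiments, you can co-stain receptor and a signalling readout, then analyse positive and negative cells separately. Sorting the brightest 10% after live surface staining is also workable, although how much it narrows the spread, or for how long, isn't established. Without the signal peptide, surface GPR18 stays low even after sorting. Remeasure the mean and distribution afterwards.

The bulk measurement alone is enough when you need only the mean or the total receptor in a membrane preparation.

If you need per-cell values before you can stain, hold M fixed, give a fraction f of cells approximately zero receptors, and give the rest a lognormal distribution with mean M/(1 − f). As illustrative stress tests, try f of 0, 0.25 and 0.5, with coefficients of variation from 0.35 to 1.5 among expressers. If your conclusion holds throughout, proceed. If it changes, measure the distribution first.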